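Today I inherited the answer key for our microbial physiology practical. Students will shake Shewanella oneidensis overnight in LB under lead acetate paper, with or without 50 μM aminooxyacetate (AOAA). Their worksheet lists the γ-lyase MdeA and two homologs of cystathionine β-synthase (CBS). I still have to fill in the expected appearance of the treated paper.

"Lighter" is tempting, since AOAA inhibits CBS. However, these homologs are the cysteine synthases CysK and CysM, which use the same cofactor and consume sulfide. With consumption blocked and MdeA still producing, more should escape. I will write "darker," and neither LB nor the small dose changes that answer. I need pale controls and density-normalized readings so students can see it. CysK inhibition is inferred rather than directly measured, so I will include a cysK deletion, which should stain more heavily and respond little to AOAA, alongside its complemented strain.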